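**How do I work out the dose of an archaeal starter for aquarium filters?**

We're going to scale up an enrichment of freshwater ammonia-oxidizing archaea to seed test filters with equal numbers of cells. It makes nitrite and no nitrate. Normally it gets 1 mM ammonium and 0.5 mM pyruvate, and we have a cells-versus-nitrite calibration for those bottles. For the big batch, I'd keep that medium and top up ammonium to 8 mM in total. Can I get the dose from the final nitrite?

**Best answer**

Measure the archaea in the big batch before you dose. Nitrite tells you how much ammonia has been oxidized, and cells can keep oxidizing it after their numbers stop rising. This happens in fed-batch culture of at least one ammonia-oxidizing archaeon. It hasn't been established for an enrichment like yours, but it is a good reason to check when going eight times beyond your calibration.

Run archaeal 16S qPCR alongside nitrite at each top-up and at harvest. Total DNA would include the other organisms in your enrichment. If archaeal numbers flatten while nitrite climbs, your calibration would leave the filters underdosed.

I'd also keep your usual 1 mol of pyruvate per 2 mol of ammonium, which means 4 mM over all additions. Should numbers stall, compare replicate tubes containing ammonium with no supplement, with pyruvate restored to that ratio, and with trace elements plus iron. Track cells and nitrite for several days, and adopt whichever addition restarts growth.

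For each filter, divide the cells you want by the measured archaeal cells per mL, and add that volume.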